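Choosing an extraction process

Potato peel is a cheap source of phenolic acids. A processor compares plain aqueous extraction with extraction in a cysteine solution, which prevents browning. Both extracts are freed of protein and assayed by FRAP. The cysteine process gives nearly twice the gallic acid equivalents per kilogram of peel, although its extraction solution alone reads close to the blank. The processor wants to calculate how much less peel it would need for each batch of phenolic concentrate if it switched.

Only one extract contains an added small thiol. In FRAP, twofold molar cysteine can roughly double a phenol's response, and approach a fivefold increase with caffeic acid, while producing little colour itself. The entire apparent gain could therefore be assay bias. Neither the extraction blank nor an allowance of one or two electrons per cysteine reliably corrects it.

Cysteine may also preserve phenolics, so remeasure before changing the peel order.

1. Treat aliquots of both extracts with increasing amounts of mercury(II) acetate, then add FRAP reagent. Handle mercury as highly toxic and collect it as hazardous waste.
2. Take the plateau reading at which the liquid remains clear, expected at up to about 2.5 moles per mole of thiol. Incomplete masking below one equivalent and cloudiness above 2.5 both inflate absorbance.
3. Verify an unaffected blank and agreement within about 10% between a phenol standard and its masked mixture with cysteine. These checks matter because evidence beyond pure compounds is lacking.

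Convert the masked readings into yields per kilogram. The new peel requirement is the current requirement multiplied by the plain yield and divided by the cysteine yield.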